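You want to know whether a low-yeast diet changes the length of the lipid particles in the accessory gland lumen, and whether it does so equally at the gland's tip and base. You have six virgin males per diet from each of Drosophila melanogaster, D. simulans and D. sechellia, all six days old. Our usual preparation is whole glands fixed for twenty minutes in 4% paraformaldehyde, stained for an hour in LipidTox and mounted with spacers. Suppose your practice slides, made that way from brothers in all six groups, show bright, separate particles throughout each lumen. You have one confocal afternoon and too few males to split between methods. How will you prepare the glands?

The particles begin in the luminal secretion of a muscular sac. The males are virgins of one age, so mating will not have emptied some glands more than others. At dissection, secretion could escape through a tear or be squeezed towards the duct, which would distort a comparison of tip and base. The practice slides show particles throughout each lumen, which argues against serious emptying.

Next comes fixation. Paraformaldehyde crosslinks the surrounding protein rather than neutral lipid, so particles could in principle drift, fuse or round up. Extensive fusion should leave large pools or clumps, and displacement should leave bare regions. Instead the particles are separate and distributed throughout, in all three species on both diets. A subtle change in shape remains possible, but live glands would bring contraction and particle movement during scanning, which directly corrupt length measurements.

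During staining, lipid could be lost to detergent or solvent, but this preparation includes no permeabilisation or dehydration. The dye might fail to reach the centre, or low-yeast particles might be too faint to outline. Bright signal throughout the lumen in all six groups answers both concerns.

Under the coverslip, compression could flatten particles or push them along the gland, and the spacers already guard against that. At the microscope, a tilted particle looks short in one plane, so length needs to come from stacks, whichever preparation is used. Thirty-six males at two positions make seventy-two short stacks, which is a full afternoon and favours fixed slides prepared beforehand. Nothing along this route justifies spending the only males on an untried method.

I will use the usual preparation, with whole glands fixed for twenty minutes in 4% paraformaldehyde, stained for an hour in LipidTox and mounted with spacers. My two precautions are to process the diets side by side within each species, so handling time cannot mimic a diet effect, and to image only an untorn gland from each male. I am confident this suits the comparison, though less sure that six males per group can reveal a small difference between tip and base.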